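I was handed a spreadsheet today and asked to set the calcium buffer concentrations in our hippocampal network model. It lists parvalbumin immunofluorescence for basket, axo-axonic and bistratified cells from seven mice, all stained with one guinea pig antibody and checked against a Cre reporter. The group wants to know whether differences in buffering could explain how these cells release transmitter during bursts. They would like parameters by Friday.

Normally I would scale buffer concentration to mean brightness, but that assumes the antibody detects parvalbumin equally well in all three types. If calcium binding or fixation hides its epitope in one, my model will turn a staining bias into a physiological explanation. Seven mice would simply repeat that bias. The reporter confirms which cells are positive, but its brightness comes from another promoter.

So I first need spare sections co-stained with a rabbit antibody, ideally against a different epitope. I will request titrations, single stains and swapped dyes, then extract background-subtracted means A and B using independent masks. For each clearly labeled cell, I will compute log2(A/median A) − log2(B/median B) with within-field medians, and compare types with confidence intervals across mice.

If both stains order the types alike with comparatively little disagreement, I can use that order. I will still vary the ratios in the model, because agreement does not prove linearity. If they conflict, I will ask for tagged-protein or mass spectrometry data and will not split the difference. I cannot tell yet whether our antibody is affected, so Friday's parameters must be marked provisional.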